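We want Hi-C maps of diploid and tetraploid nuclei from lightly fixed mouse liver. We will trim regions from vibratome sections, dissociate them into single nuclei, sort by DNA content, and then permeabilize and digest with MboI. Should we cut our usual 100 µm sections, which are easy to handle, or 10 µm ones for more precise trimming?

Thick material raises the question of access, because a covered target can be missed by a perfectly good reagent. In fish retinas, cells beneath leftover eye jelly stain weakly, probably lowering the counts. Similarly, MboI digests intact liver sections poorly above about 10 µm, even when micrococcal nuclease succeeds, perhaps because the tissue slows its entry.

For that to happen, however, tissue must still surround the nuclei when the enzyme is added. Yours will already be in suspension, so the original thickness puts nothing in its way.

Keep your 100 µm sections. They leave most nuclei whole, as sorting by DNA content requires, whereas 10 µm cuts would slice through many. Dissociate, sort and digest as usual.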